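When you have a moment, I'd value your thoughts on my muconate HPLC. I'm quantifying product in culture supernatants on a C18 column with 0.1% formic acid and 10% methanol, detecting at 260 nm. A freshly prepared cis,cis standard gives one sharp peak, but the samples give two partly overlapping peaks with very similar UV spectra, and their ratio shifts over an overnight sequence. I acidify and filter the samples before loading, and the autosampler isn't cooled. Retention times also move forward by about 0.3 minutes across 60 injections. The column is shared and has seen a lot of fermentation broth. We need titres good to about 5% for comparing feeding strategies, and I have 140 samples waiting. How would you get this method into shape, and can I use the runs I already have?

The second peak is almost certainly cis,trans-muconate. The cis,cis isomer converts readily in acid, so your samples are changing in the warm autosampler. I would fix the preparation first:

1. Confirm the cause by acidifying a fresh standard and injecting it immediately and after several hours, alongside an unacidified portion. The second peak should grow in acid.

2. Stop acidifying. Dilute filtered samples and standards into the linear range with 10 mM buffer at about pH 7.5 to 8. Inject around 5 µL so the mobile phase controls the pH, and load small batches from the fridge.

3. Wash the column with 95% water, then acetonitrile, for about 20 column volumes each, and re-equilibrate. Add a guard, hold it at 30 °C and use fresh, capped mobile phase. The drift is probably fouling or temperature, and warrants a dedicated column if it persists.

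4. Lower the methanol to about 5%, aiming for resolution of at least 1.5. If that fails, try a C18 designed for highly aqueous eluents.

5. Calibrate each isomer and sum the concentrations, since their responses differ and some cis,trans can form during fermentation. Buy that standard, or warm acidified cis,cis just until converted, as prolonged heating forms lactones.

6. Randomise the samples and inject a check standard and pooled sample every ten injections. Before committing all 140, look for repeatability within 2%, spike recovery of 95 to 105% and stability over a full batch.

Your existing runs are useful for trends, but are not yet good to 5%. Reintegrate both peaks with their own response factors, then rerun 10 to 15 retained, unacidified supernatants spanning the titres and injection order. If they agree within 5% without a trend over the sequence, keep the corrected data. Otherwise, rerun them. If only acidified samples remain, neutralise and freeze them now, and use an aged acidified standard to estimate losses.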